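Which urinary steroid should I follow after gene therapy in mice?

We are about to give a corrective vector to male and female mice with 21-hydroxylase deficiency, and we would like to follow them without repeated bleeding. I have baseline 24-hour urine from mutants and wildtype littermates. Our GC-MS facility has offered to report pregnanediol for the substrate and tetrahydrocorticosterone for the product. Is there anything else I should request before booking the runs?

Best answer: Request tetrahydroprogesterone with three extra hydroxyls, tentatively at positions 6, 11 and 16. It marks deficient mice of both sexes. Adult mouse adrenals lack CYP17A1, so progesterone builds up, and mice hydroxylate it far more than human metabolism would suggest. Pregnanediol has not been shown to fail, but a method restricted to your two compounds would miss the demonstrated marker. Tetrahydrocorticosterone can only support your female results, since it is undetectable even in healthy males.

Have the baseline urine run in full scan, and compare genotypes within each sex, keeping unnamed peaks. You want a mutant-enriched compound fitting C21H34O5. Its methyloxime-trimethylsilyl derivative has a calculated mass of 683, with predicted fragments at m/z 652 and 562. Tetrahydrocortisol shares that formula, so examine the retention index and entire spectrum before picking quantifier and qualifier ions. Without an authentic standard, call the identity tentative and the amounts semiquantitative.

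The evidence covers one line at one age, and response to treatment is unestablished. Keep a few bleeds to check that the peak follows plasma progesterone after dosing.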